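Dear colleague,

When is a particle really one particle? Purified lentiviral delivery vectors can gather in neutral buffer, probably held by envelope sugars once protective serum proteins are gone. Light scattering then returns the size of the whole huddle, several times that of a member.

Magnetic beads carrying RNA can also clump in stirred water, probably because RNA bridges them. Their total mass is unchanged, yet a sizing instrument finds larger particles, and there are fewer of them. Both measurements mistake a crowd for an individual, which brings me to your plan.

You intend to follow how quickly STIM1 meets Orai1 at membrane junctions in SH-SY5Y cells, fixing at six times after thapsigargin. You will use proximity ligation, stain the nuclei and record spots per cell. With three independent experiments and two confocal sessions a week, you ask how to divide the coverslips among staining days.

Your units will also be congregating, and may be read as one. Each amplification product corresponds to a vector or bead, and each spot to a possible clump. If late arrivals merely swell existing spots, your curve will flatten early and association will seem finished too soon. Merging hasn't been demonstrated, but these spots can grow without multiplying. Other laboratories see clear increases in number, so you must check.

Since dispersing the clusters would destroy your subject, spend the first sessions on resting and fully stimulated controls. Compare count, mean spot area and integrated intensity, and settle on the most reproducible discriminator. Then stain all six time points of each experiment together, with one amplification time and one threshold, because both affect spot size.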